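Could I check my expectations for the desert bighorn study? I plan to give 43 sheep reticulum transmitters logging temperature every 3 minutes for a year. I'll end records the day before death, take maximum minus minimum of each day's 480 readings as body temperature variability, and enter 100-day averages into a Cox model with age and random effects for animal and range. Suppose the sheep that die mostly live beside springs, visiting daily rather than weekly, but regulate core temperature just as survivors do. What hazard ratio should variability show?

A reticulum transmitter sits where swallowed water arrives, so it tracks core temperature until the sheep drinks, then plunges several degrees and recovers over an hour or two. Sampling every 3 minutes will catch nearly every trough, and that becomes the day's minimum.

Suppose, roughly, that the true daily range is 1.5°C and drinking adds 5°C. A daily visitor then averages 6.5°C, while a weekly visitor averages about 2.2°C. Averaging over 100 days preserves that gap, and your random effects won't reliably remove it. Would standard deviation do better, since it uses all 480 readings? It would soften the effect, but deep dips inflate that too.

So I'd expect a hazard ratio above 1 per degree, even with identical thermoregulation, because the sheep that die drink more often. Its size depends on how tightly deaths track spring use. I'd cut out each drinking dip and its recovery, recalculate the range, and enter drinking frequency separately. Under your assumption, the cleaned measure should give a hazard ratio near 1.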